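A mitochondrial RNA cutoff is meant to clear damaged material out of single-nucleus sequencing data. In tumours with dying regions, however, many real cancer nuclei exceed it. The cleaned data show few malignant cells and little sign of death, because the evidence for both has been removed.

Electrophysiologists likewise vet proton currents by their size and the voltage at which they reverse. In tiny immune cells, the currents are small and electrical leak shifts the apparent reversal, so those standards would probably exclude many valid recordings. In each field, what survives looks typical because looking typical was the condition of entry.

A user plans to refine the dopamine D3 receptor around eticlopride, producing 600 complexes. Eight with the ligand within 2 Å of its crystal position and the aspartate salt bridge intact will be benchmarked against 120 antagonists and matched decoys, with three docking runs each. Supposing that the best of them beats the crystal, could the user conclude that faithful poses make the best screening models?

This conclusion also concerns the very property used to admit candidates. The odd poses, like the discarded nuclei and faint currents, get no chance to contradict it. The user could say that one refined model beat the crystal on these ligands, but would have no evidence that fidelity helped, and might have discarded a better one.

Pose fidelity does not reliably predict screening performance. A complex with a flipped ligand or no salt bridge can give the best model, probably because the pocket left behind fits other chemical families, and near-native models can do worse than the crystal.

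We advise returning to all 600 and keeping about 25 on combined docking and protein-quality scores alone. Cluster their interaction fingerprints, which record the contacts with each residue, starting at a Jaccard distance of 0.6. Benchmark the top member of every cluster, even a cluster of one, alongside the crystal. Then see whether a single family explains any gain, and confirm the winner on antagonists that were not used to choose it.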